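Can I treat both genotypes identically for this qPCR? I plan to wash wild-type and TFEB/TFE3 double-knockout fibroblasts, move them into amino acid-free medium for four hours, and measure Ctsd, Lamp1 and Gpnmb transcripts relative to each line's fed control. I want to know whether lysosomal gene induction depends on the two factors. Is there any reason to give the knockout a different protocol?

Identical treatment is right here. You would worry if the stimulus had to be internalized, as with lipid in liposomes. These knockouts can accumulate less material from the medium, so a missing response may just reflect a smaller load. Not every lab finds that deficit, so in such an experiment you would measure the cargo in your own lines first.

Your stimulus is amino acid withdrawal, which leaves no cargo to load or match. Use the same washes and the same four hours for both lines, and compare their induction over fed controls.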